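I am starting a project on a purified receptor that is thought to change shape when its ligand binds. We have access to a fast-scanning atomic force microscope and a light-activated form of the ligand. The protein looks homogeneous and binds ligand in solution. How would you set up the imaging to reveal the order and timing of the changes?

Attach the receptor as weakly as imaging allows, and regain detail by averaging. Anchoring it with polylysine gives steadier pictures, but can make a working protein look slow or inactive, possibly by restricting its motion or trapping negatively charged ligand.

1. Incubate freshly cleaved, uncoated mica in 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature.
2. Exchange into imaging buffer, adsorb protein for about 30 minutes and wash gently, leaving at least ten separate particles per field.
3. Add the caged ligand, collect a baseline and illuminate while scanning, initially at two frames per second.
4. Find the moving particles in each frame, then align and average about ten for every time point. Inspect individual particles too.
5. Confirm that light alone does nothing and that washout reverses the change.

If the response takes minutes or excessive ligand, question the surface before increasing the dose. Support for this approach comes from one channel, P2X4, so compare surfaces for your own receptor under matched conditions. If it detaches or needs lipids, move to a supported bilayer.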